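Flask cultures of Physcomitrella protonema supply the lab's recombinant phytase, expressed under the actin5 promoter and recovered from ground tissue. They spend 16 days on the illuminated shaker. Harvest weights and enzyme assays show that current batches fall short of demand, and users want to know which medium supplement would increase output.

The usual first thought is sugar, but 1% glucose or sucrose can eliminate most of the product by harvest, and glucose adds little growth.

1. Use sugar-free Knop medium, since photosynthesis supports the moss.
2. Test 10 µM 1-naphthaleneacetic acid against untreated flasks in triplicate. This auxin can raise production, whereas sugar lowers it, although both induce caulonema.
3. Compare product per gram multiplied by harvested fresh weight through day 16, because early assays can miss losses.

The evidence comes from one line, so check yours against sugar-free controls before adopting any sugar.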